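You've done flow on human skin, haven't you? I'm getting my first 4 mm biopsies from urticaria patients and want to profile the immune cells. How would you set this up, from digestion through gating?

I haven't done bench work myself, but I'd start with a short collagenase digest, practised on surplus surgical skin. Expect thousands to tens of thousands of leukocytes per punch, so use one panel.

1. Collect into cold medium and process within hours. Record lesion age and treatment, and take nonlesional skin if possible.
2. Trim the fat, mince, and shake in 1 ml RPMI with 1 mg/ml collagenase IV and 50 to 100 µg/ml DNase I for about two hours at 37°C. Overnight digestion can recover more T cells but sacrifices granulocytes. Avoid dispase, which cleaves markers including CD4.
3. Quench with cold buffer containing serum and EDTA, filter at 70 µm, and spin at 400 g for five minutes.
4. Apply viability dye, Fc block and antibodies, then add counting beads and acquire everything.
5. Gate live CD45-positive singlets, keeping high side scatter events. Identify mast cells first (CD117, FcεRI), then basophils (CD123 and FcεRI positive, HLA-DR and CD117 negative), eosinophils (Siglec-8 positive, CD117 negative), neutrophils (CD66b, CD16), T cells (CD3, CD4, CD8), and macrophages and dendritic cells (HLA-DR, CD14, CD1c).

Mast cells can bind antibodies nonspecifically despite Fc block, though how much in skin digests is uncertain. If yours look dimly positive for unrelated markers, check matched isotypes on practice skin and try titrating heparin into the block.

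Digest some blood leukocytes alongside to reveal epitope loss, and remember that omalizumab lowers FcεRI. If you can spare tissue, fix some for histology, since digestion underestimates granulocytes and mast cells.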